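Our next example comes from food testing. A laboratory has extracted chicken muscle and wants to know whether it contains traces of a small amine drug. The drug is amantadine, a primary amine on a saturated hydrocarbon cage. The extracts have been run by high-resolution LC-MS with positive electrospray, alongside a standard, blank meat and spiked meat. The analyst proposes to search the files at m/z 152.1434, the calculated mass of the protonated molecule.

Before accepting a calculated mass for an amine, ask whether the molecule can easily give up two hydrogens. An N-aminoindoline can, because doing so turns it into an aromatic indole. Such a compound may appear mainly 2.01565 Da below [M+H]⁺, and a narrow search at the expected value can then produce a false negative.

Now consider what we were told about amantadine. Its cage is saturated and has no comparable path to an aromatic product. The carbon bearing the amino group does not even have a hydrogen to lose. With no easy oxidation route, we have no reason to move the search, and the analyst's proposal stands.

So we draw the chromatogram at 152.1434, allowing roughly 0.003 Da either side if our mass accuracy supports it. We compare any peak with the standard's retention time, check that the blank meat is clear there, and use the spiked meat to show that we can detect the level that matters. We then quantify that same ion against matrix-matched standards.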